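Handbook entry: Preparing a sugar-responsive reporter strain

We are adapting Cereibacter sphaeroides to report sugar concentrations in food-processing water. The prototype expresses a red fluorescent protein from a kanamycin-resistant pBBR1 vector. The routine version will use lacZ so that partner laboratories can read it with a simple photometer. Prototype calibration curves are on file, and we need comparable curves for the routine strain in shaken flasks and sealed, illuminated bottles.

Qualify the selection in the finished sensor before calibrating it. A culture that has largely lost its plasmid can still grow and make color, so drifting maintenance could be read as changing sugar concentration.

The prototype cannot provide this assurance. In Rhodopseudomonas palustris CGA009, gentamicin at 300 µg/mL is preferred because kanamycin, although equally good for pBBR1-mRFP, can sustain less than one copy per chromosome with lacZ or an RSF1010 origin. That knowledge is narrowly based and indirect for phototrophic maintenance. Establish the marker and dose for our species as follows.

1. Treat the plasmid-free parent with each candidate drug in the sample medium. Log the time to arrest, transfer to nonselective plates, and inspect for ten days. Rapid arrest without recovery is preferred, since a clear tube may still hold living cells.
2. Place a terminator between marker and sensor, or point the marker away. Stray transcription would raise the blank.
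3. Make the final lacZ sensor with each candidate marker on the intended origin. Give this step priority, because changing cargo alone can undo good maintenance.
4. Harvest mid-exponential cells for total DNA. Measure the marker and a verified single-copy chromosomal gene by qPCR, requiring standard curves of 90–110% efficiency. Record marker copies divided by chromosomal gene copies. Reject values below one, which mean there are too few plasmids to go around.
5. Test several independent clones and thawed stocks, since partners will start from frozen material. For fluorescent versions, record the nonfluorescent fraction by cytometry, which reveals what the mean hides.
6. Qualify flasks and bottles separately, because growth mode can alter gene dosage. Use the enzyme assay or RT-qPCR for anoxic bottles, where red fluorescence is unreliable.
7. After a failure, exchange the marker before adding more drug, which can impair growth. If you integrate the sensor instead, confirm segregation under both conditions. Keep kanamycin if it passes.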